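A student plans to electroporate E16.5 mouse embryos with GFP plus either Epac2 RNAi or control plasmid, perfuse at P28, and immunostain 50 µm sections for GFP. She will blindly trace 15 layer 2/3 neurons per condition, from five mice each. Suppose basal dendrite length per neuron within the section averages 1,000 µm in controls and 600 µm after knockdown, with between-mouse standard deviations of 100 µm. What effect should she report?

I'll start with what each step does besides its job. Electroporation can injure cells, fixation shrinks tissue, and mounting flattens it, but both groups share these treatments. Electroporation timing could also label slightly different neurons in different mice. That variation is already in the 100 µm standard deviation, which gives a standard error for the difference of about 63 µm. The gap is over six times that, so animal variation is a poor explanation.

Could the label hide branches? A second plasmid might alter GFP expression, and antibodies can penetrate unevenly. However, faint labelling would have to conceal 40% of the otherwise visible length, selectively in knockdown cells. With a control plasmid, antibody amplification and sections only 50 µm thick, I think that unlikely.

Then there is the blade, which removes dendrites leaving the section. Both groups lose length, but far-reaching arbors lose proportionally more. If knockdown mainly removes branches, the percentage should roughly carry over to whole cells; if it shortens their reach, the whole-cell reduction could be appreciably larger. Neither would manufacture this deficit, and her measurement is explicitly length within the section.

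I would have her report about 40% less basal dendrite length per neuron within 50 µm sections after Epac2 knockdown. That is a difference of 400 µm, with a 95% confidence interval of roughly 250 to 550 µm, based on five mice per group.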